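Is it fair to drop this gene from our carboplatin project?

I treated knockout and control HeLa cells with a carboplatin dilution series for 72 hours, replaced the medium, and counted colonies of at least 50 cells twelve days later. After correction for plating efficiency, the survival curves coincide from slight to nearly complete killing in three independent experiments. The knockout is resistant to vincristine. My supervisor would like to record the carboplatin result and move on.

Cells fatally damaged by carboplatin may stay attached for days, which is probably why a protein stain at 72 hours can miss resistance. You, however, counted colonies twelve days after washout. Each scored cell had to divide repeatedly, so lingering, doomed cells are not inflating your survival estimates.

Go ahead with the usual comparison. Estimate the dose giving 50% survival for each line and report the knockout-to-control ratio with its confidence interval. If that interval excludes effects you care about, record no detectable change in clonogenic survival after a 72-hour exposure, and move on.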